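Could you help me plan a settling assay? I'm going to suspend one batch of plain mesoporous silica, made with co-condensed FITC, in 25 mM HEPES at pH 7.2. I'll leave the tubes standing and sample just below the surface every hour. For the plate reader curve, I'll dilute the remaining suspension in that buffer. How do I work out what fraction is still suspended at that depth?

A hasty result would understate concentration if the samples carried adsorbed PEG-PEI and the standards were bare, since that coating dims these particles roughly 5 to 20 times in this buffer. Your samples and standards are the same uncoated batch in the same buffer, so your ordinary curve is right.

Read samples, standards and a buffer blank at the same settings. Subtract the blank from each sample and divide by the curve's slope. Then divide each concentration by the starting concentration and plot that fraction against time.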